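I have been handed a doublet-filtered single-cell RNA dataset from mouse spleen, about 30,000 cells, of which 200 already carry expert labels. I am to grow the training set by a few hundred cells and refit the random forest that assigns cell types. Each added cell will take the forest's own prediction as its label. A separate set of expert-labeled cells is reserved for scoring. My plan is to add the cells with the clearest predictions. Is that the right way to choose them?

Choosing a few hundred training cells reminds me of a trap. When a person annotates cells from cleaned data, backing away from the most uncertain ones to the 75th percentile of entropy consistently gives a worse classifier than random picks. For that job I would start from marker-selected cells and send the annotator the most uncertain cells in each round.

But who supplies the labels here? The forest does. Nobody will look at a hard cell and tell the model what it really is. Its uncertain predictions are more often wrong, so adding those cells would feed its mistakes back in as truth. The warning concerns how to spend an annotator's effort, and this job has no annotation step. Favoring confident cells is right.

My steps are these:

1. Set the scoring cells aside so that they never enter the training set, with either their expert labels or predicted ones.
2. Log-transform the normalized expression, center and scale it, and take the first 20 principal components.
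3. Fit the forest to the 200 expert-labeled cells, and keep this model as my baseline.
4. Predict class probabilities for the unlabeled pool, and rank the cells by their maximum probability, highest first.
5. Take the few hundred cells I need from the top, giving each its predicted type. I will record which labels came from the model so that nobody later mistakes them for expert calls.
6. Refit the forest on the expert and model labels together.
7. Score both forests on the reserved cells using balanced accuracy, the mean of the recall for each type, so that abundant B and T cells cannot hide poor performance on the smaller populations.

I will go ahead with the most confident cells as planned, and hand over whichever forest scores better.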